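Dear colleague,

An inducible degradation tag is supposed to reveal what a protein does by removing it. But a Toxoplasma kinase carrying such a tag plus a fluorescent protein can support gliding poorly from the start, probably because of the bulk. Destroying it makes gliding no worse, which wrongly suggests that it isn't needed.

Yeast geneticists have a stranger case. A mutant cell-cycle protein eases defects in completing mitosis, but with a detection tag it reportedly aggravates them. The mechanism is unknown, and checking the tag on the normal protein wouldn't be enough to clear it.

What connects them is that something added for convenience changes the behaviour under study. That brings me to your project.

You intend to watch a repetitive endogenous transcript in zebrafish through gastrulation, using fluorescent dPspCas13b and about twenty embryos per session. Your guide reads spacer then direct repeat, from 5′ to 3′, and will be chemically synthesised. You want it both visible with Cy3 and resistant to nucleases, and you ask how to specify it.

Your dye and protective groups are the conveniences here, and the behaviour at risk is the protein's recognition of the repeat. Cy3 at the repeat's end can prevent labelling altogether, probably by disrupting its shape or binding. You could then believe that the transcript can't be imaged. The evidence is narrow, and protective chemistry alone may be harmless there, but you don't need it there for this time span.

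The yeast remedy is to drop the tag, whereas you can keep both additions by placing them on the spacer's free end. Ask for 5′ Cy3, 2′-O-methyl phosphorothioate on the first three spacer nucleotides, and a native repeat ending in a 3′ hydroxyl. Have it HPLC-purified. Then test that exact combination against unmodified and non-targeting guides, and confirm the nuclear spots by single-molecule FISH.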